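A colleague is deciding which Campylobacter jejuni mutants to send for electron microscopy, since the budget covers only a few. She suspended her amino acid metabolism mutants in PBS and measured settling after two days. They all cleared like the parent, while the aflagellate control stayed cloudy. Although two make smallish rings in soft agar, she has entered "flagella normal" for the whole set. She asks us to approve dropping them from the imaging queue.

The queue should not be cut on these data. PBS can let cells with partly impaired flagella settle like their parent, and so can plain Mueller-Hinton (MH) broth. Waiting two days also gives a slow strain time to catch up. Her cloudy control shows only that she could detect complete loss of flagella.

The main repair is to repeat the comparison in MH broth with 0.002% Tween-20 and judge it at 24 hours.

1. She should collect overnight growth from MH agar into MH broth, including the parent, the aflagellate control and ideally three independent clones per mutant, because phase variation can mislead.
2. Each culture goes into three glass tubes at an OD600 of 1.0, with 10 µL of 1% Tween-20 per 5 mL. Matching PBS and plain broth tubes complete the pilot.
3. The top 1 mL comes off at once for an initial reading against the matching medium.
4. The remainder stands untouched in air at room temperature. She should gently sample the top 1 mL at 24 hours, and again at 48 hours as a secondary reading.
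5. Percent autoagglutination is then 100 × (initial OD − later OD) / initial OD. A value between the two controls suggests a partial defect.
6. If parent and mutant have both cleared by 24 hours, she needs earlier readings from separate tubes. She should then fix the conditions, repeat with fresh cultures and report every medium.

Mutants that lag deserve priority for flagellar counts, backed by complementation and swimming measurements in 0.4% MH agar. The two poor swimmers should keep their places regardless. Support for the detergent recipe comes from a single gene, so even a negative result with it would not justify "flagella normal." For now, her entries should read "no settling difference detected in PBS at 48 hours."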